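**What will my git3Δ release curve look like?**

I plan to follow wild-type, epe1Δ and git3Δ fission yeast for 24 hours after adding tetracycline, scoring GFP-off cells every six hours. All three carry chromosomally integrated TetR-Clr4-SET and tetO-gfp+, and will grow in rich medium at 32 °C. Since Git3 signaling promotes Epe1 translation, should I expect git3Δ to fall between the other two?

**Best answer**

Plasmid loss often muddies such time courses, but your constructs are integrated.

Your prediction treats an upstream mutation as a milder dose of the downstream one. Upstream changes can have additional effects, including on the starting point, and a curve that begins lower can look like one that decays faster. Here wild type should brighten and epe1Δ stay mostly off, but git3Δ may appear to have forgotten silencing it never fully had.

Expect git3Δ to be poorly silenced before tetracycline, even though it increases spreading at a native boundary. Nobody knows why, and the size in your strain needs measuring. Run untreated cells first, gating at the 99th percentile of a GFP-negative control, and compare the full histograms. If they match wild type, divide final by initial off fractions and compare by doublings as well as hours. If they are shifted, that ratio can't equalize the starting chromatin, so report defective initial silencing with inheritance undetermined.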